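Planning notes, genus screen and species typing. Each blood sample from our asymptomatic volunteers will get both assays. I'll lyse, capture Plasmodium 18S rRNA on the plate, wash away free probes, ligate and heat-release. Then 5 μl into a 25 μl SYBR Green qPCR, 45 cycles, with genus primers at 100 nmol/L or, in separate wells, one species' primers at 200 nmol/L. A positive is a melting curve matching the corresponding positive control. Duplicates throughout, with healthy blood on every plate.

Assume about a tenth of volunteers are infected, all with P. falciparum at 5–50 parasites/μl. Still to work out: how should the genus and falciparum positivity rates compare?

Each parasite carries thousands of 18S rRNA copies, so even 5 parasites/μl supplies roughly tens of thousands of targets per microlitre of blood. Allowing for losses in capture, ligation and transfer, both assays should have ample template. Either primer concentration is adequate, and any small shift in Cq won't alter a call within 45 cycles.

Could the 200 nmol/L species primers add false positives through dimers, which SYBR Green also detects? A dimer would have to melt at the same temperature as the ligated product, whereas dimers are usually shorter and melt lower. It would also tend to appear in the healthy-blood wells on every plate. With melt-matched calls and duplicates, dimers are unlikely to shift the rate.

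Every infected volunteer carries both targets, and the uninfected carry neither. The genus and falciparum positivity rates should therefore be essentially equal, at about 10% each, with the same volunteers positive in both.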